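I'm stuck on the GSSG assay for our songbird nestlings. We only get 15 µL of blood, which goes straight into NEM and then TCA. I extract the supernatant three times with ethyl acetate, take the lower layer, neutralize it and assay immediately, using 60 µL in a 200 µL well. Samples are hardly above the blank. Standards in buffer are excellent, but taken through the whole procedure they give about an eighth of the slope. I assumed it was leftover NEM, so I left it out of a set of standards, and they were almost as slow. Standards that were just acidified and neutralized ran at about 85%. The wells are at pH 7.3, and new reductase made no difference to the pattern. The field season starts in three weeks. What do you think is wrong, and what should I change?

The likeliest culprit is dissolved ethyl acetate inhibiting the reductase, and I'd switch to 1-octanol. Water holds about 8% ethyl acetate, so your wells could contain over 2%. Your controls already point to the extraction and largely clear NEM, acid, pH and the enzyme.

To confirm it, process a blank without NEM, add GSSG afterward, and compare it with GSSG in buffer. A slow rate means inhibition. A normal rate means you're losing GSSG during extraction, so check the layer transfers and recovered volumes.

I'd try these in order:

- Extract three times with five volumes of octanol, which removes NEM but barely dissolves in water, so needs no evaporation. Each time, shake for two minutes, spin for 30 seconds at 10,000 g and discard the upper layer. Neutralize and recheck the pH. Avoid dichloromethane and chloroform, which also inhibit.
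- If you keep ethyl acetate, spin, remove all the upper layer, and evaporate the dissolved solvent under nitrogen or in a vacuum concentrator. This may restore activity, so test 10, 20 and 30 minutes and choose a time after recovery plateaus. Restore a fixed volume, then neutralize.
- If that is awkward, extract with water-saturated, peroxide-free diethyl ether, which is much easier to blow off in a hood. Recheck NEM removal and the rate.
- Loading 20 µL and reading longer reduces inhibition, but costs signal you can hardly spare.

Aim for processed standards near your 85% control, then check spike recovery and precision in spare nestling blood, always calibrating with processed standards. If nestling GSSG is still too low, dry the extract and redissolve it in less volume, or use LC-MS/MS.

Fieldwork needn't wait, since you can freeze the NEM-treated TCA supernatants at −80 °C, alongside spiked aliquots to check stability.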